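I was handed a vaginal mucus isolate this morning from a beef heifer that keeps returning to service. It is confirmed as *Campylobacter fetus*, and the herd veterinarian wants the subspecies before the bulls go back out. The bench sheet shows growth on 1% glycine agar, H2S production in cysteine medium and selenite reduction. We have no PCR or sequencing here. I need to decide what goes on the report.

Ordinarily I would write subsp. *fetus* from that plate, but subsp. *venerealis* can tolerate up to 1.1% glycine, and its biovar intermedius also gives both positive reactions. I could miss a notifiable infection.

I will inoculate duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, requiring clear growth above 1.1% for presumptive *fetus*. Evidence for this cutoff is limited, so I will check it with genetically typed controls. If growth stops at 1.1% or lower, I will refer the isolate as presumptive intermedius. Today's report will say "subspecies undetermined; *venerealis* not excluded."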